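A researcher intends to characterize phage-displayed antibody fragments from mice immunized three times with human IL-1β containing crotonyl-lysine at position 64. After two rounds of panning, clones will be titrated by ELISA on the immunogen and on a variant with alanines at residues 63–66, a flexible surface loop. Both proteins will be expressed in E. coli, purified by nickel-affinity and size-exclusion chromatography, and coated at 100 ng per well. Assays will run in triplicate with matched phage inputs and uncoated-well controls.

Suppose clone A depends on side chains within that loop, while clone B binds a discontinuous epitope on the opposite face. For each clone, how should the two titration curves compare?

Clone A should bind the immunogen well and the alanine variant poorly, whereas clone B should bind both equally.

This would fail if the substitutions unfolded IL-1β, destroying B's discontinuous epitope as well. However, side chains in a flexible surface loop contribute little to the core that holds the β-trefoil together, so alanines there are unlikely to disturb the opposite face. Size-exclusion purification also removes aggregated material before equal amounts are coated.

The expected contrast therefore holds. Clone A's curve on the variant should shift markedly towards higher phage inputs or flatten to the uncoated-well background, while clone B's two curves should nearly overlap, with similar midpoints and plateaus.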